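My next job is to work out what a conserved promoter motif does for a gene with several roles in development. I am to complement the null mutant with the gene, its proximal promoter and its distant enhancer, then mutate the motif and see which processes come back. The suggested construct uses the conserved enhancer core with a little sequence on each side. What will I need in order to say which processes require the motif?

I'm tempted to treat rescue as proof that I've cloned enough enhancer. But it only proves that I have enough while the motif is there to help.

*Lotus NIN* is my warning. A 1-kb enhancer fragment rescues *nin-2* hairy roots, and mutating PACE then seems to remove nodules, though I'd want total counts before trusting pictures completely. With 5 kb, nodules still form. Perhaps the short piece is marginal in strength, or perhaps the flanks hold a substitute. For that system I'd simply use 5 kb.

I can't assume my locus behaves the same way, so I need four constructs: short and long enhancers, each with the motif intact or mutated. They all go into the null mutant in one batch. I'll score every process separately, since in *Lotus* root hair infection fails at both lengths even though nodule formation doesn't.

If the lengths agree, I'll keep the short fragment and check any requirement at the native locus. If only the short mutated construct loses a process, I'll use the long one and won't call the motif essential for it.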